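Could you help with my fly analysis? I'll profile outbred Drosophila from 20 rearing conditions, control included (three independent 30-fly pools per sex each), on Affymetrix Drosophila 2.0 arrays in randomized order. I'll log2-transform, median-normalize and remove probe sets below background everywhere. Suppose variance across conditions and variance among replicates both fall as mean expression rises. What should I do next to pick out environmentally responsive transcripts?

My first thought is whether poor arrays could be creating this trend. As a rough illustration, background noise of 20 units on a signal of 100 gives about 0.3 log2 units of scatter, while on 5,000 it gives under 0.01. Good arrays therefore produce this pattern too. Bad ones would have to be numerous or concentrated in particular conditions to mislead me, and randomizing 120 arrays makes that concentration unlikely. Routine array diagnostics should suffice. Saturation could also compress variance, but only among the brightest probe sets.

What matters more is that both variances fall together. If I ranked transcripts by variance across conditions alone, I'd favour dim, noisy ones. I need to set each transcript's variation among conditions against its own replicate variation. Forty condition-by-sex groups with three pools each leave 80 residual degrees of freedom, enough to estimate that noise well.

So I'd next fit each probe set with condition, sex and their interaction, using ANOVA or limma with an intensity-dependent variance trend. I'd call transcripts responsive when the condition or interaction terms pass a 5% false discovery rate, then use contrasts against the control within each sex to see which conditions matter and by how much.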